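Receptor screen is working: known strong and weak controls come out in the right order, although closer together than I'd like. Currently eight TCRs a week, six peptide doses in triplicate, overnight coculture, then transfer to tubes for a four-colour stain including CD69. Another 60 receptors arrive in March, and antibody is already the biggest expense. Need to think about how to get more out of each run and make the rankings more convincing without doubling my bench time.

I'd shorten the coculture, drop the tubes and cut the antibody. CD69 builds to a plateau, so overnight incubation lets weaker receptors catch up, which may be why your controls look close. Assuming these are Jurkats, start with 4 hours. The best time varies, so run both controls at 2, 4, 6 and 20 hours and pick a point where the strong one is above background but still rising.

Coculture, stain and acquire in 96-well plates, using 25 µL of master mix per well, and titrate each antibody first, since a quarter of the recommended amount or less often works. CD69, viability and one marker to identify transduced cells should be enough, with TCR expression checked once per line.

Switching from six doses in triplicate to eight in duplicate gives better curves from fewer wells. Sixteen receptors plus controls then fit on four plates, so you could screen all 60 in four weeks and repeat only the contenders on two more days. Independent repeats will be more convincing than a third well.

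Your doses may also sit mostly on the plateau. Check the curves at the new time, centre the dilutions on the rising part and rank by EC50 relative to the strong control on each plate, reporting maximum response separately.

If there's no plate sampler, you can barcode four lines with two cell dyes and pool them after coculture for staining. An NFAT luciferase reporter would remove antibody costs almost entirely, but is only worth adopting if you can validate it before March. Either way, first rerun eight previously ranked receptors in the new format and freeze a large batch of controls.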